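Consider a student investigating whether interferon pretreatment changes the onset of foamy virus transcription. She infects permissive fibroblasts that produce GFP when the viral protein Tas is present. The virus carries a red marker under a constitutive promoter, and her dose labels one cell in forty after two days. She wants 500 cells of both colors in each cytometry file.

Assuming that half the red cells turn green suggests collecting 40,000 cells. However, constitutive markers also reveal silent or defective genomes, and only about a tenth may show Tas activity. Dividing the target by the red fraction and the active share gives 500/(0.025 × 0.1), or 200,000 cells. That share is provisional, so she should measure it in each condition first.

She should report both red titer and green share. Reduced Tas expression would mainly lower her share. A Tas-linked marker would conceal inactive infections, showing a lower titer with overlap still high.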